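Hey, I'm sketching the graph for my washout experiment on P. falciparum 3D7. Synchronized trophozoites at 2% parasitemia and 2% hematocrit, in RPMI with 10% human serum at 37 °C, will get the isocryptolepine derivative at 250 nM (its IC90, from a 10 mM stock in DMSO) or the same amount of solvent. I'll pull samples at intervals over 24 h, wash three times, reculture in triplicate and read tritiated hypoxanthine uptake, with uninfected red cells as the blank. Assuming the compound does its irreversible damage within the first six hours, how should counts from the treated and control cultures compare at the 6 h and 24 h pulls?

Let's first work out what the parasites are sitting in. Going from 10 mM to 250 nM is a 40,000-fold dilution, giving 0.0025% DMSO. Could that slow growth and distort our baseline? Solvent effects generally need several tenths of a percent, roughly a hundred times more, and both arms get the same amount. We can dismiss that.

Next we consider what the counts represent. Hypoxanthine incorporation reports nucleic acid synthesis by parasites still active after the wash. If the irreversible damage is complete by six hours, removing the compound then rescues no more parasites than removing it at 24 hours. Three washes might leave some compound in the cells, which matters for proving irreversibility, but under our assumption it would hardly change an already low signal.

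The controls, meanwhile, keep developing. At six hours they will be late trophozoites or schizonts, and by 24 hours many will have reinvaded as more numerous rings. Rings incorporate less per parasite, so raw counts depend on when and how long we label. That could shift control counts severalfold, but should not erase a roughly tenfold treatment difference. We should use the same labelling window in fresh, low-hypoxanthine medium, dilute both arms equally if needed to prevent overgrowth, and compare each treated sample with its own time-matched control.

On the graph, we should draw treated counts far below control at both pulls. After subtracting the uninfected-cell blank, a rough expectation is 10% of control at six hours and about the same at 24 hours, although the exact floor depends on how well the original IC90 transfers to these conditions. Plotted as percent of matched control, the curve falls during the first six hours and then stays essentially flat, even if the raw control counts differ between pulls.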